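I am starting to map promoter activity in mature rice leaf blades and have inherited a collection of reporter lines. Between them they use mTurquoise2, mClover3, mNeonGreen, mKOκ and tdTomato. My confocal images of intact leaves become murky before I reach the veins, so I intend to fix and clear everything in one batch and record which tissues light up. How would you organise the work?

Sort the lines by protein first. One short fixation for everything would let some reporters fade in ClearSee, making active promoters look silent.

The mTurquoise2, mKOκ and tdTomato lines can share a 1.5-hour fixation. The mClover3 leaves need two or three razor scrapes on the wet adaxial side and then three hours of fixation, and you should skip neither. View the mNeonGreen lines alive, scraped and mounted in phosphate-buffered saline (PBS), because scraping or fixing overnight will not carry enough of that signal through clearing.

For both fixed groups, drop 5 mm lengths into fresh 4% formaldehyde plus 0.1% Silwet L-77 at room temperature. Pull and release the vacuum five times, then maintain it, cycling every quarter of an hour even after the pieces sink. Give two one-minute PBS washes. Rock in ClearSee for four days if the leaves are young or up to four weeks if old, renewing it every one to three days.

Nobody should assume these timings guarantee weak signals. Check a positive leaf for each reporter alive, just fixed and cleared, holding depth and microscope settings constant.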